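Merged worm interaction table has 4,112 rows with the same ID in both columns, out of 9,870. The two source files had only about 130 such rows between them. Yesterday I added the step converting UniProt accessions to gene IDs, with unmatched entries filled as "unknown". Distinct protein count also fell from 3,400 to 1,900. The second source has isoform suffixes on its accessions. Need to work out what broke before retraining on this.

The likeliest culprit is my "unknown" fill. Every unmatched accession becomes the same protein, so any pair with two unmatched partners looks like a self-interaction. That would also explain the loss of 1,500 proteins. The isoform suffixes probably caused most of the failed matches, since the lookup is likely keyed on plain accessions.

I'll work through it in this order:

1. Count the rows with "unknown" in both columns, split by source. I expect close to 4,000, mostly from the second file. I also need the rows with just one "unknown", because those create a huge false hub.
2. Rebuild from the source files, keeping the original accessions in their own columns. Before mapping, trim whitespace and strip the trailing hyphen and isoform number. This applies only to UniProt accessions, since worm gene names such as unc-54 would be mangled.
3. Leave failures as missing values and write them to a separate file. Any that remain are probably secondary or obsolete accessions, which I can try through UniProt ID mapping or WormBase. Both sources should end up as WBGene IDs from one release.
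4. If many self-pairs have real gene IDs, inspect their original accessions. Different isoforms of one gene will legitimately collapse, and I'll flag those separately. Unrelated accessions sharing an ID would point to a bad join or one column overwriting the other.
5. Sort the two IDs within each pair and deduplicate, keeping the source labels. I'll check row counts around the join too, since one-to-many mappings can multiply rows.

Afterwards I should have roughly 130 self-pairs, plus a few from isoforms, and a protein count somewhat below 3,400. If only a few percent remain unmapped, I can drop and log those rows. Simply deleting the "unknown" rows now would throw away at least 40% of the data.

Before retraining, I'll regenerate the negatives and splits, and add assertions on the unmapped fraction, self-pair count and maximum degree.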